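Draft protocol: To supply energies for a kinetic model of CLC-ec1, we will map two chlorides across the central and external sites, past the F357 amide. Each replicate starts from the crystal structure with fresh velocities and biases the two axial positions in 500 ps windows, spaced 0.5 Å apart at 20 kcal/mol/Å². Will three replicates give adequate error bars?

Comments: Poor overlap is the usual concern, but your spacing and spring constant are workable. What matters more is that every replicate is brief and inherits the same conformation. Any motion slower than a window remembers its starting point, so repeats can agree closely while sharing an error.

Here that motion is χ1 of F357. The ring never touches chloride, but its rotamer affects the amide that does. Near −160° double occupancy is stable, and near −70° it is not. Occasional flips leave unequilibrated mixtures that can erase the minimum, so your kinetic model could lose an intermediate despite small error bars. Spend the time on the rotamers before adding replicates.

1. Plot the torsions of all site-lining residues in each window.
2. Compute separate ion maps with F357 χ1 restrained near −160° and −70°, just firmly enough to stop flips, and run WHAM on each.
3. Compute χ1 profiles in 10° steps with the sites empty, singly occupied and doubly occupied. Start from both rotamers, and extend runs that disagree.
4. Replicate these calculations, and report each map's errors as conditional on its rotamer, since the maps have unrelated energy zeros.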